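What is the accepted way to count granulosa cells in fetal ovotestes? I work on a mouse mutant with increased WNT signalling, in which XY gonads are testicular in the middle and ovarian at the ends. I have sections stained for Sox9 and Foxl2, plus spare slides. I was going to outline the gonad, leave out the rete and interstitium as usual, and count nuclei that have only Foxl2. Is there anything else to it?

Best answer: That will probably give you too many. Supporting-like cells (SLCs), a Pax8-expressing population normally found by the rete, can also be Foxl2-positive and Sox9-negative. In XY Znrf3 mutants they become abundant, take on ovarian expression and seem to extend into the poles, well inside your outline. The evidence covers one mutant on C57BL/6J through E14.5, and the error in sections is unmeasured, so check your own line as follows.

Stain the spare slides for Foxl2, Sox9 and Pax8, plus Nr5a1 to define somatic tissue. Mesonephric tubules should light up for Pax8, but take your cutoff from negative-control background. Be most careful here, because the SLCs with the strongest Foxl2 are the faintest for Pax8.

Keep separate tallies for each pole, the centre and the mesonephric border. Foxl2 without Pax8 or Sox9 means candidate granulosa, Foxl2 with Pax8 means possible SLC, and Foxl2 with Sox9 but no Pax8 means mixed. Because FOXL2 and SOX9 proteins seldom share a nucleus, also look for mixed cells with Sox9/Fst or Col18a1/Sulf1 on neighbouring sections.

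Present 100 × candidates / gonadal somatic cells alongside the same calculation for all Foxl2-positive, Sox9-negative cells. These show ambiguity without bracketing the truth. The scheme is unvalidated, no known marker divides the types cleanly, and precursors can pass as candidates.

Real proportions require single-cell RNA sequencing of individual gonads, clustered with stage-matched XX and XY controls, with granulosa cells, SLCs and precursors counted apart.

You can then ask how far cells have differentiated. Order genes by ROC area for distinguishing wild-type granulosa from other XX cells. Feed them one at a time into a generalised linear model, retaining those that help in cross-validation until gains stop, at around 25–50 genes. Build a Sertoli model from XY cells likewise. Plot both scores for each supporting cell, coloured by cluster, as SLCs can earn high granulosa scores too.

Finally, use same-strain controls, since normal C57BL/6J testes look more feminised than CD1 testes, and verify that mixed cells have nearly vanished from wild-type XY gonads by E14.5.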